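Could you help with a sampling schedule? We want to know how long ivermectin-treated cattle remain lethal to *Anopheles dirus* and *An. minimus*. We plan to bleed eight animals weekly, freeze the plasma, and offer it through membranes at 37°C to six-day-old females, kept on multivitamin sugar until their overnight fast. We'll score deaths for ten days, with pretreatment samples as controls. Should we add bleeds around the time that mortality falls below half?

That time depends on your assay, which differs from the situation you want to predict in two ways: it uses a fraction of the real meal, and it uses supplemented animals. Changes like these can leave untreated animals looking healthy while altering their response to treatment. Controls have no drug to respond to, so they give no warning.

The directions are known for spiked human meals, though samples from treated cattle may behave differently. At equal ivermectin concentrations, plasma kills fewer *An. dirus* than whole blood does, but more *An. minimus*, and nobody knows why. Prolonged vitamins also make *An. dirus* harder to kill. You could cluster your extra bleeds around the wrong week for each species, and no shared correction would repair both.

Keep freezing plasma at collection, since few of these mosquitoes will take thawed whole blood. Before feeding, add fresh, compatible red cells to a hematocrit of 0.35, and take meal concentration as 0.65 times plasma concentration. This mixture's equivalence to fresh blood is unproven, so compare the two in each species at matched, partly lethal concentrations.

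Give 5% multivitamin syrup with 5% sucrose for just 48 hours after emergence, then 10% sucrose. That appears to help control survival with little loss of sensitivity. Run a pilot under these conditions, and place the extra bleeds where each species crosses half mortality.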